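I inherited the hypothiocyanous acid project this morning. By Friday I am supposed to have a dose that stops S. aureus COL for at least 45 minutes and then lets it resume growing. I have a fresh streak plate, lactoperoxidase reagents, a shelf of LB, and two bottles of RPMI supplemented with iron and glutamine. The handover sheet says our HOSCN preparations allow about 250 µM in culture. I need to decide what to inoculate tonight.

The customary choice would be RPMI, to keep broth thiols from consuming the oxidant, but that logic gets this case backward. COL is more sensitive to HOSCN in LB. I could use my maximum dose in RPMI, see hardly any delay, and spend the week blaming the enzyme.

So I will inoculate three separate LB cultures. Tomorrow I will subculture them, make and filter fresh HOSCN, and assay it. At an OD540 of 0.5, I will split each culture for 0, 95, 135, 175, and 250 µM, topping up with buffer to the same volume. I expect about an hour's stall near 135 µM and about two at the top, so four hours of readings should capture recovery. For my 45-minute window, 175 µM looks promising. I will also plate before and after dosing to rule out killing.

I should not claim a mechanism. RPMI might consume HOSCN, or it might make cells more tolerant. The evidence covers just this strain, and I can check it by giving an RPMI culture the top dose from the same batch, beside its own control.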